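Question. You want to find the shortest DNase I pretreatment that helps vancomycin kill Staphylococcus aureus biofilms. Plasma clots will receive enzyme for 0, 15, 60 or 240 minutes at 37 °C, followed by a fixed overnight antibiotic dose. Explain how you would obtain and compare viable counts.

Model answer. The variable under test may also alter how many individuals are recorded as one, and whatever a method cannot separate, it undercounts. By a different mechanism, sequence assembly reports two identical vector copies in a DNA clone as one.

Here, a cluster surviving homogenization yields one colony. Digestion probably splits such clusters, raising colonies per survivor, so an effective pretreatment could appear useless.

Equal or higher counts therefore cannot exclude benefit without controls. I would include enzyme-only and vehicle arms at each duration, looking for a rise that suggests dispersal, and inspect every homogenate. If clumping differed, I would wash out the vancomycin and validate mild sonication that brings counts to a plateau without harming dispersed cells. I would then choose the duration from counts at matched particle sizes.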